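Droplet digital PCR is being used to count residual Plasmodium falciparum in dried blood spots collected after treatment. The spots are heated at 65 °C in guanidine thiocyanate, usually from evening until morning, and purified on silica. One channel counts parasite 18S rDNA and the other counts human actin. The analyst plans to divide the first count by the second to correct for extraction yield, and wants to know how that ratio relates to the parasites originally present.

The ratio assumes that both genomes survive the overnight lysis equally. To see why, let p be the fraction of positive droplets. Mean copies per droplet are λ = −ln(1 − p), and each λ is proportional to starting copies N times recovery r. Hence

λ(parasite)/λ(human) = [N(parasite)/N(human)] × [r(parasite)/r(human)].

The last factor need not stay constant. Overnight, scarce parasite DNA can become undetectable while human recovery rises, so normalising deepens the error and can mimic clearance. Digital counting cannot restore lost template.

Instead, shake spots for one hour at 65 °C, then immediately bind, wash and elute. Keep waiting spots dry. Extract a low-density positive and a blank with each batch, and reject negatives whenever that positive fails.

To evaluate a change, use at least three matched weak spots per condition, duplicate reactions and equal volumes. Starting copies then cancel, leaving

relative parasite recovery = λ(parasite, new)/λ(parasite, one hour).

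Optimise that quantity. The loss is unexplained and known only from cultured parasites, so verify recovery with patient material.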